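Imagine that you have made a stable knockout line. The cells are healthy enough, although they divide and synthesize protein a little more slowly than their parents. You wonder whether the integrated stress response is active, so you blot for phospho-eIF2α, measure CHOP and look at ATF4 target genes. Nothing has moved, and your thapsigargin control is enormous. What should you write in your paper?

You can write that those markers were unchanged and that low-level activation remains possible. Your cells have had weeks to adapt, and feedback may have dampened both phosphorylation and transcription. All three assays can therefore miss a mild response together. And your positive control? A bathroom scale that registers a suitcase may still miss a letter. Thapsigargin is the suitcase.

To look for the letter, measure the translation of ATF4. Place its two upstream open reading frames ahead of a red fluorescent protein, and drive GFP from a second copy of the same promoter. Every cell now carries its own control for promoter activity and overall translation. Transduce the parents and independent clones, staying below 50% transduction, and sort them all the same way.

Next, give each line vehicle or ISRIB, which counteracts the response, at 500 nM for 24 hours. Check that 250 nM thapsigargin overnight induces the reporter. You should titrate both for your cell type.

Run about 5,000 or more single cells per sample through the cytometer, on four separate days. Take red over green for each cell, find the median, and divide by the median for that day's vehicle-treated parents. Call that R. Your replicates are the days, so add days if they scatter widely.

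Finally, put the missing protein back with a blue tag, use the tag alone as a control, and compare the blue cells.

Here is what I most want you to remember. You conclude activation when R is reproducibly above 1 across clones, and both ISRIB and rescue bring it toward the parental level.

Do look at the colors separately, because losing green also raises the ratio. ISRIB can lower the parents too, so test the genotype-by-treatment interaction. The evidence behind this method is narrow and supplies no threshold, so seek confirmation in extra ribosome footprints on endogenous ATF4 without matching extra mRNA.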